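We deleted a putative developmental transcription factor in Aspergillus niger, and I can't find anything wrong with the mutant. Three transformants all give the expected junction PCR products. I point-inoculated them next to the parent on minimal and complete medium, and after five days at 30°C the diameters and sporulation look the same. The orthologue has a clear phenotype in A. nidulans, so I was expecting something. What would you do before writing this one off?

I'd first confirm that the gene is really gone, then test the conditions under which the A. nidulans phenotype appears. My best bet is that your plates don't call on its function.

Junction PCRs show correct integration, but a heterokaryon or a retained copy can give the same bands. Streak to single colonies twice and run a PCR inside the deleted region, with the parent as a positive control and an unrelated locus to check the DNA. If the band persists, repurify on selection. Check that you have the reciprocal best BLAST hit too, and look for close paralogues.

Next, look at exactly what the A. nidulans mutant does, and whether it was in a veA+ or veA1 background. If the defect is in sexual development, ordinary A. niger plates won't reveal it. Sclerotia are your nearest readout, and the common lab strain makes essentially none unless induced. Spread about 25 conidia per plate on malt extract agar with and without 1% (v/v) Triton X-100, which induces them on this medium but not on minimal or complete. Incubate at 30°C and count sclerotia per colony under a stereomicroscope on days 6 and 14, checking the margins. Induction varies, so include the parent in each of three runs. A mutant's zero is only informative if the parent responds and the mutant grows adequately on the detergent. As a fallback, try Czapek yeast autolysate agar with raisins, unsealed and dark at 25 to 30°C for two to three weeks.

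If the defect is asexual, count spores, because a twofold difference is easily missed on a black colony. Spread equal inocula, harvest equal plugs into 0.05% Tween 80 at days three and five, and use a haemocytometer. Examine the conidiophores and germination as well. Then spot tenfold dilutions, from 10,000 to 10 spores, comparing light and dark, 25 and 37°C, a poor carbon source, 1 M NaCl and a few millimolar peroxide. Use all three transformants and a marker-matched control, since pyrG status alone can affect growth.

If that shows nothing, check expression across development by RT-qPCR or in public data. I'd try Tet-on overexpression for a barely expressed gene, or a double deletion if there is a convincing paralogue, and complement any phenotype you find. Otherwise, record it as dispensable under the conditions tested and move on, as regulators do change roles between these species.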